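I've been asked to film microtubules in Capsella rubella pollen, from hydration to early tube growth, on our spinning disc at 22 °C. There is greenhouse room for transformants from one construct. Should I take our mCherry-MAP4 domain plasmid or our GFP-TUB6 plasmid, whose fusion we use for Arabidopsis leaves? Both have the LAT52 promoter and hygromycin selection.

My reason for liking the tubulin is its record in a different cell type. But a tagged building block shows a polymer only where enough gets built in to outshine what stays loose, and that balance needn't carry over between cells.

In Arabidopsis grains, tagged tubulins can remain a haze although antibodies find arrays. Poor incorporation or a large soluble pool might be responsible, but neither is established. If Capsella behaves like its relative, I could film apparently empty grains and date assembly too late. That's only a suspicion, since even the Arabidopsis results vary between labs.

I'll take the MAP4 microtubule-binding domain, confirming that mCherry is at its N-terminus, because that design can label both grains and tubes in Arabidopsis. It can also bundle microtubules, so I'll pick moderately fluorescent lines and make them homozygous. I'll check germination, tube growth and seed set, and see whether oryzalin removes the filaments, starting with 1.5 μM for 15 minutes. Before filming, I'll compare both stages with anti-β-tubulin staining of wild-type Capsella pollen, and keep only a line with similar arrays and no excess bundles.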